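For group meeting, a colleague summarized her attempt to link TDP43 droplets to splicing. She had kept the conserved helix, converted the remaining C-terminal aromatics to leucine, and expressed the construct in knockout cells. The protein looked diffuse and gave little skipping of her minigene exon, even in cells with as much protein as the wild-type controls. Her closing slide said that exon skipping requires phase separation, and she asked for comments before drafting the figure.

The slide's claim does not follow. Although she retained the helix, she removed its two flanking tryptophans, whose loss impairs skipping even when droplets remain. Her construct thus carries two defects.

She should return to wild type and convert just the disordered segments' phenylalanines to serine, leaving tryptophans and tyrosine alone. Alongside it she should test a tryptophan-only variant, again at equal expression. She can expect the first to splice well without condensing and the second to condense but splice poorly. That pattern would argue against her conclusion, whatever the broader mutant does.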